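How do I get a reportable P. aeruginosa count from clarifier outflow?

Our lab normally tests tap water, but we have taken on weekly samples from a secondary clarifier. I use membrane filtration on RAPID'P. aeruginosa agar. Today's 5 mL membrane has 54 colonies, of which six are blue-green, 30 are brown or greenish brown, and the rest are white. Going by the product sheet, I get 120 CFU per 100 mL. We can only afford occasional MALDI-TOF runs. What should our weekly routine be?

Restreak all 36 coloured colonies, including the brown ones, directly on the same agar before you report anything. Growth on a membrane does not prove that an organism can grow on the medium underneath. Roughly a quarter of presumptive effluent colonies fail on direct contact, while almost all true P. aeruginosa regrow, so this is a cheap confirmation.

Including brown is essential. Most true colonies from effluent are brown-tinged, and purely blue or green ones are mostly other organisms. Your present figure probably misses most of the target.

Use this routine:

1. Incubate membranes at 41.5 °C for 21 ± 3 hours, and choose those with 10–80 colonies.
2. Record blue, green, brown and mixed shades as presumptive.
3. Restreak each, up to eight per plate, and incubate identically.
4. Count those that regrow with a target colour. Multiply by 100 and divide by the millilitres filtered to get CFU per 100 mL.
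5. Identify anything you intend to keep by MALDI-TOF, since around one survivor in ten may still be another species. For a collection, pick about 1.5 colonies per isolate needed and adjust after the first batch.

The evidence for these proportions is limited, so spend one MALDI-TOF run checking your own water. Identify every colony on several membranes, white ones included. Streak each on non-selective agar in parallel so that failures can be identified too. Tally true and false positives (TP, FP) and negatives (TN, FN). Before and after restreaking, calculate sensitivity as TP/(TP+FN), specificity as TN/(TN+FP), and the false share of presumptives as FP/(TP+FP). The false share should drop sharply while sensitivity barely moves.

For lower-background water, you can instead incubate membranes for 44 ± 4 hours, photographing them after the first day because colonies merge. Do not expect that to beat restreaking in effluent. Verify the routine before changing temperature or medium, as the benefit does not appear to extend to mPA-C agar.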